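Until enough time has passed, a slow response cannot be told from no response.

Morpholinos, which make cells skip part of an RNA, act within days in flat cultures. In mature retinal tissue their effect can grow for weeks, possibly owing to slow uptake and RNA replacement, so early sampling rejects good ones.

Likewise, methane-producing cultures can consume carbon-13-labelled hexadecane many weeks later than the unlabelled form. The reason is unknown. Harvesting on the familiar date can yield too little labelled DNA to identify the microbes responsible. In both cases, the schedule came from a faster system.

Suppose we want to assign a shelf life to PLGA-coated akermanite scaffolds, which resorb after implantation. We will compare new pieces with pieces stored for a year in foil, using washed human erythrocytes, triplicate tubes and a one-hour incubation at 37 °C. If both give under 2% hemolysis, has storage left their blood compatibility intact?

That would not follow. Here the borrowed schedule is the hour, and the late response is lysis. Even bare akermanite can pass so early, so a ruined coating could pass too.

Scaffolds that look identical at one hour can cause large, very unequal lysis by 24 hours, probably because they keep modifying the medium. Whether storage matters must be tested then.

1. Prepare separate triplicates of new, stored and bare scaffolds for 1 and 24 hours, at equal mass and volume.
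2. Give each time its own saline control, water-lysed control and cell-free blanks.
3. Repeat with fresher cells if the saline control lyses appreciably overnight.
4. Report both times, and judge storage by the 24-hour result.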